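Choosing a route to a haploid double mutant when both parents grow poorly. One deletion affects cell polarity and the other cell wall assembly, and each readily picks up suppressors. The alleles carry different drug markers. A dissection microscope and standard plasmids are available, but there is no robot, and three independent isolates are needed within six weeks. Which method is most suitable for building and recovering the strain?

I would cross the parents with one deletion covered by its wild-type gene on a URA3 CEN plasmid, dissect tetrads, and remove the plasmid last. This limits selection for suppressors and lets you recover the double even if it is lethal. Both parents must be ura3.

- In week 1, revive the parents from the earliest frozen stocks and transform the sicker one. Mate on YPD, select diploids on both drugs, and keep three from separate matings that are still Ura+. If cloning is needed, start it now and transform the diploids instead.
- In week 2, grow them without uracil, then sporulate in 1% potassium acetate with required supplements at 25°C for five to seven days.
- In week 3, dissect about 20 tetrads per diploid onto YPD at 25°C. Add 1 M sorbitol if it helps the parents. Rich medium can be the harsher choice for an occasional sick mutant, so streak the parents on synthetic complete beforehand too, and use that from here on if they do better. Unlinked genes give about 20 doubles per diploid, though only some will inherit the plasmid.
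- In week 4, score both drugs, uracil and mating type, favouring complete tetrads with 2:2 markers. Confirm by PCR and freeze the covered doubles.
- In week 5, grow one double from each diploid without selection overnight, then plate on 1 g/l 5-FOA alongside covered single mutants. Freeze the plasmid-free isolates immediately, leaving week 6 spare.

Similar growth across all three isolates is reassuring, whereas a few large colonies on 5-FOA suggest suppressors or ura3 mutations in a retained plasmid. If only the controls grow, the double is probably lethal, and you will need a degron or repressible allele. Start later experiments by freshly evicting the plasmid.

Direct dissection without a plasmid saves a week or so and is reasonable if the double proves healthy, which your plasmid-free spores will reveal. If the genes are tightly linked, delete the second in the covered single mutant. I would avoid random spore selection here because it favours suppressed clones and hides the dead ones.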